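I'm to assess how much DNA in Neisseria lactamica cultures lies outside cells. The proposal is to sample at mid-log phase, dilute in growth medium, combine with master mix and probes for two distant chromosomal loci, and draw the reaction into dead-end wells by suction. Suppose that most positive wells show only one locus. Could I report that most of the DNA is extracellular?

There is an interval in this plan when delicate objects sit in a foreign solution with nothing yet separating them. If they rupture then, their contents disperse and become indistinguishable from material that was loose all along.

My interval is the time in master mix. Gonococci lyse under alkaline conditions, PCR reagents included, and a close relative might too, although that is only a suspicion. If it does, I'd lose double positives, gain singles and overstate extracellular DNA. So I couldn't make that claim yet.

To settle it, I'll run supernatant from a 15-minute spin at 1,000 × g at the same dilution. It should give about as many singles as the whole suspension if that DNA was already free. A surplus in the suspension would point to handling.

I'll also borrow the gonococcal loading order, since speed merely trims the interval. Cells go in first, in PCR-compatible medium at about 0.1 per well, partly filling the wells. Concentrated mix follows to give 1x, then oil, so any lysis by the reagents happens after confinement.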